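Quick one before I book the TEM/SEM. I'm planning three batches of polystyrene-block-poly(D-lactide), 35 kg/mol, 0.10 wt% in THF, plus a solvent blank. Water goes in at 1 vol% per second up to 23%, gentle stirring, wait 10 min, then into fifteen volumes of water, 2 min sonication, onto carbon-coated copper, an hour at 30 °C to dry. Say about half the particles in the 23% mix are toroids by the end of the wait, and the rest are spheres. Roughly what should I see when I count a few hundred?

I'll follow one toroid from the end of the wait. It is sitting in 77% THF, swollen and soft, so my first worry is that it contracts into a sphere during the transfer. Fifteen volumes of water take its surroundings to about 5% THF. Solvent has at most a few hundred nanometres to travel out of the ring, which should take roughly seconds or less, and the polystyrene turns glassy as it leaves. A shape that persists in the swollen state has little opportunity to rearrange in that time. It shrinks somewhat but should keep its hole.

Next it gets two minutes of sonication. Cavitation can snap long fibres, but this is now a small, compact, rigid ring. To turn 50% into 30%, the treatment would have to break about two rings in five. That seems unlikely in an ordinary cool bath, where the main effect should be to separate loose clumps, and substantial breakage would show up as arcs on the grid.

Then it spends an hour at 30 °C, and I wonder whether the leftover THF lets it soften again. It would have to bring polystyrene's glass transition down from roughly 90–100 °C to near 30 °C, whereas I'd estimate that the few percent absorbed lowers it by only about half that gap. THF also evaporates preferentially from the drop, so the ring gets harder as it dries. The polylactide may be closer to softening at first, but the glassy polystyrene holds the shape. Neighbouring spheres are equally frozen, so they may gather together but won't fuse into new toroids.

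I'd therefore expect roughly half toroids and half spheres, or about 150 of each in 300, with counting scatter of around six percentage points either way. The blank should show essentially none of either. I'd book the microscope.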